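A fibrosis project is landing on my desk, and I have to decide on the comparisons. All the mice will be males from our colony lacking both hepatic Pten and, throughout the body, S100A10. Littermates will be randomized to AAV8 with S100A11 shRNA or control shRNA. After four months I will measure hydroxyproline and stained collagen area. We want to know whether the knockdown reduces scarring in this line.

The comparison that counts is knockdown against control-shRNA littermates, with S100A11 confirmed to be low in the harvested livers. I will check that at four months, as silencing can wear off with time.

I did pause over the long treatment. In ordinary Pten-deficient males, a month or more of this shRNA reduces S100A10 protein while qPCR shows nothing amiss. Since silencing S100A10 itself eases diet-induced fibrosis, the extra loss might account for some apparent protection. In those animals I would blot for it and, if it stayed down, test S100A10 knockdown separately, particularly as labs are divided over its effect on steatosis.

But neither of my groups makes any S100A10. The vector cannot deplete a protein that is already absent, so that route cannot produce a difference in collagen. An S100A10 knockdown arm would have nothing to silence, and there is no treatment-induced deficit to repair.

I will keep the two groups, score the sections blind, and report the difference as the effect of knockdown in this line.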